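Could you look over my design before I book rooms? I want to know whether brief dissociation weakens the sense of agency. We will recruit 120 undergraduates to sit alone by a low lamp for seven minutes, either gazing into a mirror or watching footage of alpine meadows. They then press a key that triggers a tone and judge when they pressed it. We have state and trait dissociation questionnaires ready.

Replace the meadow footage with a neutral factual article, keeping the room, lamp and seven minutes identical. Tell controls, "Please read this article until I ask you to stop."

Solitary, passive viewing in dim light is a mild induction. It can raise depersonalization/derealization (DPDR) in average and high dissociators, and might cost you about half your timing difference, although that figure is very uncertain.

Collect trait scores on another day. Score DPDR and absorption separately at baseline, after the seven minutes and after the keypress task. Start that task immediately and keep it brief, since the state can fade within about ten minutes. Add an agency questionnaire, because reported agency and timing can disagree.

Fit condition × time × trait dissociation with repeated measures, and inspect the readers' own change at low, average and high trait levels. Expect some absorption but little DPDR. Support for reading is still thin, so this check matters: if their DPDR rises, equal timing across groups cannot show that dissociation leaves agency untouched.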